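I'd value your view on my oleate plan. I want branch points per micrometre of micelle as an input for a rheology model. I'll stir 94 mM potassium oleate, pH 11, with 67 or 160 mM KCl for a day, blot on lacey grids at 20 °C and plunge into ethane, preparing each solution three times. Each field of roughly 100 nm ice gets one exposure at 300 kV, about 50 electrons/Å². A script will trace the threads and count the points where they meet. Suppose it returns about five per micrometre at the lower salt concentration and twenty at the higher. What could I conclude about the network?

You could conclude that the projected images contain more apparent meetings at higher salt, but you couldn't take either number as a branch density, or say that branching had quadrupled.

My concern is that one exposure flattens the whole film, so threads passing at different depths appear to touch. Would that happen often enough to matter? At 94 mM, oleate occupies roughly 3% of the volume. For threads 4 to 5 nm across, that gives about 0.2 nm of thread per square nanometre of image through 100 nm of ice. If they were randomly oriented, you would get very roughly sixty crossings per micrometre of total thread, with no branches at all. Alignment and missed threads would reduce that, but overlap could easily supply every one of your counts.

Does it cancel because both samples contain the same amount of oleate? I don't think so. Crossing frequency depends on local ice thickness, thread length and alignment during blotting, and salt changes both the length and the response to shear. Repeating the preparations would reproduce that bias. More salt may well promote branching, but this count cannot isolate it.

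I would collect cryo-electron tomograms, spreading a similar or somewhat larger dose across the tilts, and count only three-armed junctions connected in three dimensions, divided by the traced contour length. Picking Y-shaped junctions in your thinnest ice would be a useful first look, since overlaps usually have four arms. Keep five and twenty out of the rheology model.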